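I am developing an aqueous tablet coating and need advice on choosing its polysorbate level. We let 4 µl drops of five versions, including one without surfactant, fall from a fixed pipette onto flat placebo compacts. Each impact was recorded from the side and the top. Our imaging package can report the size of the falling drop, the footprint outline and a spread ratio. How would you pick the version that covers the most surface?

Choose by footprint area, traced from the top view at one common time after settling, with volume and fall height unchanged.

The package's ratio probably divides by the size of the falling drop. Pipetting can leave bubbles in surfactant solutions, more readily at higher levels, and that air increases the divisor. The ratio may then decline even though the coating reaches further.

Your 4 µl of liquid corresponds to Dₗ = (6V/π)^(1/3) = 1.97 mm. Compare every imaged diameter with this, using the variation in the polysorbate-free version as your tolerance. Examine oversized drops for bubbles, and if you find none, verify the dispensed volume by weight.

Tabulate mean area A and the increment at each polysorbate level. Use √(4A/π)/Dₗ wherever a normalised value is expected. See whether the order holds when bubbly drops are left out, as they can rupture into broad films.

This concern rests on limited observations with a different surfactant on leaves, which is why your images need checking. Confirm the choice in the coater, where atomised drops may behave differently.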